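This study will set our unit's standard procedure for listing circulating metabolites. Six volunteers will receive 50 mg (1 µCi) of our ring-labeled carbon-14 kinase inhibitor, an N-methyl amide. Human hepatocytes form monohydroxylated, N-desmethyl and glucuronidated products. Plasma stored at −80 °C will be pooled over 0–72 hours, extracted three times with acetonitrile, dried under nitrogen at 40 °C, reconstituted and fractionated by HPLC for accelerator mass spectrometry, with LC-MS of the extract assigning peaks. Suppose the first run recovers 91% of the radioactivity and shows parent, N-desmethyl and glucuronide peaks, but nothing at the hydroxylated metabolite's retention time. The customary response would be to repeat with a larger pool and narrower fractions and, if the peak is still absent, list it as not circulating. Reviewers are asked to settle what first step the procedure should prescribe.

Let's ask what a larger pool and narrower fractions would fix. They help if the peak is too small or poorly resolved, and pooling over 72 hours can dilute a short-lived metabolite. But accelerator mass spectrometry is very sensitive, and LC-MS gives us a way to spot coelution. The metabolite might also truly be absent, since hepatocyte products can be conjugated or excreted before reaching plasma. Before accepting that, we need to know that it would have survived our handling.

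The 91% recovery seems reassuring, and it argues against a large loss in the protein pellet. However, it counts carbon-14, whatever molecule carries it. We have not been told where the hydroxyl sits, and in an N-methyl amide one likely position is the methyl group. That gives an N-hydroxymethyl amide, which can be stable enough to circulate yet lose formaldehyde during warm drying or reconstitution. The product is the N-desmethyl compound, with its ring label intact.

We would then see exactly this result: good recovery, no hydroxylated peak and an N-desmethyl peak that we expected anyway. LC-MS of the same extract would agree, and a larger pool would repeat the conversion. This is only a risk, since a ring hydroxyl would probably survive, but it could make us both omit one metabolite and overstate another. The hepatocyte incubate already gives us material to test it.

The procedure should first prescribe spiking that incubate into blank plasma, taking it through the full storage and workup, and comparing it with a matched portion precipitated cold and injected promptly without drying. Loss of the hydroxylated peak with a gain in N-desmethyl would mean we must reanalyze the study plasma by the gentler method. Only if it survives should we enlarge the pool and, failing that, list it as not detected. I am confident in this order, although the conversion itself remains unproven.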